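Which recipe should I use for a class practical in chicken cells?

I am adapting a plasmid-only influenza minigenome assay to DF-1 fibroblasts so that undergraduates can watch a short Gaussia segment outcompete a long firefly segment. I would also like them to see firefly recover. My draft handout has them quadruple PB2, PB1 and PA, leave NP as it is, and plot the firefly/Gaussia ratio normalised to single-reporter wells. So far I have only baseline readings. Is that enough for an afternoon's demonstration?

Best answer: Your NP stays fixed while its partners quadruple. That can make both reporters dimmer, firefly especially, while the plotted ratio climbs. Your students could then report recovery from wells that lost light.

Give them a recovery condition in which NP also quadruples. Pilot it in replicate beside baseline, NP-only and polymerase-only increases, with total DNA equalised. Each condition needs firefly (F) alone, Gaussia (G) alone and the pair.

Have them draw two graphs. One shows each raw signal divided by its own baseline. The other shows R = (F together / G together) / (F alone / G alone), which is below one when Gaussia has the advantage. A drop in F alone can push R up, so they may write "recovery" only when raw F together rises.

This expectation rests on limited evidence from human cells, and NP shortage is only a likely explanation. Let your DF-1 pilot set the numbers in the handout, and check that firefly stays clear of background, or R will be unreliable.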